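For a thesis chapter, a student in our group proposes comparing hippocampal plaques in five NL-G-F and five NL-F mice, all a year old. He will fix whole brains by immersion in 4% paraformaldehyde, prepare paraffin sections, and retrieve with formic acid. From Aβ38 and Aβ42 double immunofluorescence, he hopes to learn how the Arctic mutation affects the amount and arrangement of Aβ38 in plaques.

He should split each brain between paraformaldehyde and Bouin's, then compare the lines within each fixative. With paraformaldehyde alone, he would probably see Aβ38 halos in NL-G-F and no plaque Aβ38 in NL-F, and credit the whole contrast to the mutation. Yet Bouin's makes NL-G-F plaques compact, as established at four and ten months. It also reveals Aβ38 in NL-F plaques, a thinly supported observation that his own pairs will check.

After saline perfusion, each hemisphere needs a day in its fixative, followed by matching dehydration and embedding. Davidson's is not an established alternative for NL-F, so he must handle Bouin's, whose picric acid is explosive when dry. Dewaxed 6 µm sections should receive 98% formic acid for four minutes. He should include N-terminal Aβ alongside his double label and keep microscope settings constant.

If hemispheres agree across mice, he can retain his protocol. Any feature that differs goes into the chapter as fixative-dependent, with neither version described as native unless independent evidence supports it.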